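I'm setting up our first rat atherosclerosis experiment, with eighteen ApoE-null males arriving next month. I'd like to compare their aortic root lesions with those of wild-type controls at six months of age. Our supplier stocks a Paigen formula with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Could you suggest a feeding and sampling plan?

Root lesions form as poorly cleared lipoproteins lodge in the artery wall over months. That same clearance defect probably explains why your supplier's formula can wipe out an ApoE-null cohort in under two weeks. The rats die with little warning, apparently of pulmonary edema, while controls carry on for months.

I would feed chow, which should give mild root lesions at your chosen age. Should you need heavier disease, audition a 15% fat version in a few nulls for at least four weeks before committing the others. Not every lab sees the same mortality, and the milder version is not guaranteed safe, so your line needs its own test.

Watch their breathing and activity at least twice daily, and take lipids on day zero, around day five and weekly. Return them to chow if values keep shooting upward, and euthanize any with respiratory distress. Edema or emboli on prompt necropsy disqualifies the feed.

Retain chow groups of both genotypes. Score each rat by its mean percentage plaque area across ten valve sections spaced about 180 µm apart.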